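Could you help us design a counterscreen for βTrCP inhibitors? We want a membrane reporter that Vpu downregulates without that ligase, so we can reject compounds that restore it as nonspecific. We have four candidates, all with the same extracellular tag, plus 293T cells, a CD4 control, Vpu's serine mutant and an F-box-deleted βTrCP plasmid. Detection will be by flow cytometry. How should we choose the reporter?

Differences between antibodies often complicate such comparisons, but the shared tag lets you use just one. The harder part is that you need to establish that something is unnecessary. Adding a defective competitor is a weak way to do that, because it can interrupt the handling of one substrate while another is dealt with as before.

The tempting shortcut is to pick whichever reporter stays down when your F-box-deleted plasmid restores CD4. Yet that construct can fail to rescue a truly βTrCP-dependent target at any tested dose, even beside a successful control. The explanation is unresolved. If you chose such a reporter, real inhibitors could restore it, and you would throw away your best compounds.

Qualify the candidates genetically. Remove βTrCP1 and βTrCP2 together with CRISPR and sequence all alleles, subcloning mixed PCR products, as these cells can carry three or more copies. Stably reintroduce each paralog in a separate line. βTrCP2 is the one Vpu chiefly uses to degrade CD4 and tetherin, whereas the outcome of βTrCP1 add-back is untested.

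Titrate each reporter in every line with no Vpu, wild-type Vpu and the serine mutant, which cannot recruit the ligase. A gap between the two Vpu forms that closes in the knockout and reopens on add-back marks a dependent reporter. A gap that stays open is harder to read, because the mutation can also disturb AP-1/AP-2 binding. Choose a reporter whose fold downregulation by wild-type Vpu is undiminished in the double knockout, under conditions where CD4 is rescued.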